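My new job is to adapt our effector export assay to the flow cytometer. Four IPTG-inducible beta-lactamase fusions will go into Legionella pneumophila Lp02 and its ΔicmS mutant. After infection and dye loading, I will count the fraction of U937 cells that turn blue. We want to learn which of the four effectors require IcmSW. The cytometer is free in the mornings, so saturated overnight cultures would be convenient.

The age of the cultures matters more than the booking. Once Lp02 ΔicmS enters stationary phase, its level of the coupling protein DotL goes down, while the parent's stays put. Two equally saturated cultures would differ in DotL as well as IcmS, and I could mistake fewer blue cells for a need for adaptors. Counting cells individually doesn't help, because the difference is in the bacteria before they meet the host.

In late exponential phase, Dot/Icm is working and the mutant exports independent effectors normally. I'll build the day around that.

1. I'll record growth curves for both strains in our medium to locate early and late exponential phase.

2. I'll add RalF and SdeA fusions to the panel as independent and dependent controls. A secretion-deficient strain carrying each fusion will provide background.

3. I'll add IPTG in early exponential phase, induce for 2.5 hours and harvest every strain in late exponential phase. That means moving my cytometer slot later.

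4. I'll keep a sample of each harvest and confirm by blot that each fusion is equally abundant in mutant and parent.

5. I'll infect differentiated U937 cells for 1 hour at equal doses, low enough that the blue fraction doesn't saturate. Then I'll load the dye and apply the same gates to every sample.

6. I'll calculate relative export as (mutant blue fraction − background) / (wild-type blue fraction − background).

I'll read the controls first. If RalF is clearly under one, I'll hold off and check DotL levels, viability and the strain. If RalF is around one and SdeA is far lower, I'll call the effectors that resemble RalF independent and those that resemble SdeA dependent.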